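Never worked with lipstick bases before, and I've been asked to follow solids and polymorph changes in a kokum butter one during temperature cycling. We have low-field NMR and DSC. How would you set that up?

I'd use NMR to follow solids and DSC to follow melting changes, with a few samples sent for X-ray diffraction to identify the polymorphs. Don't rely on NMR decay fits for that, as simple ones can report α that isn't there, and even fuller ones pool β′ with β. Run the full base, a wax and oil blank without kokum, and kokum alone, because wax peaks can overlap the butter's.

Melt at 85 to 90 °C, or until the waxes clear, fill triplicate NMR tubes and sealed DSC pans (5 to 10 mg), and cool as in production. After 24 hours at 20 °C, take your baseline. A reasonable starting cycle is 12 hours each at 5 and 30 °C, with controls held at 20 °C. Add a 40 or 45 °C series for hot storage, which will melt and recrystallise the kokum.

Sample after 1, 3, 7, 14 and 28 cycles. Measure solids on the same tubes after an hour at 20 °C, skipping the standard method's melting pretreatment, which erases the history. Direct solid fat content is fine for trends, though waxes bias it. The indirect method is better for absolute values.

For DSC, use a fresh pan each time and read the first heating, from 0 to 100 °C at 5 °C/min. A kokum peak shifting upwards suggests conversion towards β, even with little change in solids. Expect lower melting temperatures in the base than in the neat butter.

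Cycle a few moulded sticks too, so you can match these changes to bloom or graininess.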